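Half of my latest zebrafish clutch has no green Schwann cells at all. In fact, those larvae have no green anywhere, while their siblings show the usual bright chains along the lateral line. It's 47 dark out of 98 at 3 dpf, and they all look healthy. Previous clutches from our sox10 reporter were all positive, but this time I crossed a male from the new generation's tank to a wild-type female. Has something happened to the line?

Your line is almost certainly fine. A male carrying one copy of the transgene, crossed to a wild-type female, should give half green and half dark offspring, and 51 to 47 fits that very well. The bright, correctly patterned siblings show that the reporter still works. Silencing would more typically give dim, patchy or variable expression.

Your earlier clutches probably had at least one homozygous parent, so every larva inherited a copy. This male is most likely hemizygous, as any carrier from an outcross would be. Check the tank record: if one of his parents was wild type, his carrier tankmates will be hemizygous too. If he came from an incross, the tank may contain a mixture.

What to do next depends on what you need:

- For ordinary experiments, use the green larvae from this clutch. In future, collect about twice as many eggs and sort at 1 to 2 dpf.
- For fully positive clutches soon, go back to the previous breeders, or test other fish individually against wild types. Twenty to thirty offspring that are all green are good evidence of a homozygous parent, assuming a single insertion.
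- To rebuild a homozygous stock, incross carriers and raise the green offspring. With two hemizygous parents, about a third of the green fish will be homozygous. Picking the brightest often improves the odds, but confirm by outcrossing when they mature at around three months.

If you measure fluorescence intensity, keep the type of cross consistent, because larvae with two copies are often brighter than those with one. It's also worth labeling this male as hemizygous so the next person expects the split. His dark offspring make handy sibling controls for autofluorescence or anti-GFP background.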